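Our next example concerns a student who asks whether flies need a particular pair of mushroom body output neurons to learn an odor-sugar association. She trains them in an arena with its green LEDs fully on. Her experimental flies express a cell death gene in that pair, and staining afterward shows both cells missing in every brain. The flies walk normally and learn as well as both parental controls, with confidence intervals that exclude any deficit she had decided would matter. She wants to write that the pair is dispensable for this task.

When should a negative result under bright light worry us? It should worry us when the light is what manipulates the neuron. With an opsin, brightness sets the strength of the perturbation, and behavior need not follow in proportion. A phenotype that shows in dim light can be gone at full power. In that kind of experiment, we would test several lower doses, each with its own genetic controls, before dismissing the cell.

Now look at how she removed these neurons from the circuit. She killed them genetically and confirmed that they were gone. Her flies have no introduced opsin, and the LEDs merely light the arena. Dimming them would leave the cells exactly as absent as before, so there is no optogenetic dose to vary.

She should go ahead with the ordinary analysis. She subtracts each control mean from the experimental mean, reports the confidence intervals, and shows the staining and walking data. Her conclusion stands: under these conditions, flies can learn this association without that pair of neurons.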